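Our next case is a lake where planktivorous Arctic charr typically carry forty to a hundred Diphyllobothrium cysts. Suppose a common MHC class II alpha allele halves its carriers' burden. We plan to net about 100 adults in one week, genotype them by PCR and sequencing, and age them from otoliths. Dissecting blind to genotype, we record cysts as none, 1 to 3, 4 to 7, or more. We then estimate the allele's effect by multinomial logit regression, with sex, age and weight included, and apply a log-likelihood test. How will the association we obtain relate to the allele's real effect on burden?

Let's put the burdens and the scoring scale on the same line. Typical fish carry 40 to 100 cysts. If we take that as the non-carrier range, carriers have about 20 to 50. If the range already includes many carriers, both groups sit higher still. Now we mark our categories: zero, 1 to 3, 4 to 7, and 8 or more. Both genotypes land well inside the last one. A fish with 80 cysts and a fish with 40 receive the same score, and we would need a reduction of roughly sixfold to fourteenfold to move typical fish across the boundary.

Could the lower tail rescue us? Parasite burdens are aggregated, so we may catch a few lightly infected fish. But halving only moves a fish out of the top category if it would otherwise have had about 8 to 15 cysts. Among 100 adult planktivores that have accumulated larvae from copepods for years, we expect few that low. They might hint at protection, but our estimate would rest on a handful of unusual fish.

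Now we feed that into the regression. The outcome is almost constant, with empty or nearly empty lower categories. We should expect unstable coefficients, enormous intervals or separation, and if every fish scores the same, there is no model to fit. Adjusting for sex, age and weight cannot restore information discarded at dissection, and the likelihood test will have very little power.

So we will most likely find no detectable association even though the allele really halves burden, and that result would say almost nothing about its effect. We should record actual cyst counts and fit a negative binomial regression with the same covariates, where the effect would appear as a carrier to non-carrier ratio near 0.5. If full counts are impractical, we need categories spanning the real range, extending beyond 100.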